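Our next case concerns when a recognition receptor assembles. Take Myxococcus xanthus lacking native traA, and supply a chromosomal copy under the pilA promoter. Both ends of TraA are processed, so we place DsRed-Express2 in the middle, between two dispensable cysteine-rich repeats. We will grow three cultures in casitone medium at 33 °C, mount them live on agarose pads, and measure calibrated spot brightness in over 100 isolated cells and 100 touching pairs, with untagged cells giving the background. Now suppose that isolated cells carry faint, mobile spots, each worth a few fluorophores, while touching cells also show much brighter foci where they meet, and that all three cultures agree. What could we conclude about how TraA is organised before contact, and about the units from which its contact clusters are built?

Calibrated brightness tells us how many fluorophores travel together, whatever holds them together. To read that number as a property of TraA, we need a tag that does not associate with itself. DsRed-Express2, however, is a tetramer. Even if native TraA were strictly monomeric, the tag could gather it into spots of up to four fluorophores, which is just what we see in isolated cells. Agreement among cultures does not help, since all three carry the same fusion.

Could the tag also create the bright foci? Their restriction to junctions suggests that contact recruits the fusion. But bundling receptors in fours strengthens their effective binding and lets them crosslink partners on the opposite cell, so the tag could enlarge foci or stabilise ones that would otherwise disperse.

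We therefore cannot conclude that TraA forms oligomers before contact, or that its clusters are built from such units. We should repeat the measurements with a monomeric tag that folds after export, such as mCherry, at the same site, and confirm that the fusion still supports outer membrane exchange.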